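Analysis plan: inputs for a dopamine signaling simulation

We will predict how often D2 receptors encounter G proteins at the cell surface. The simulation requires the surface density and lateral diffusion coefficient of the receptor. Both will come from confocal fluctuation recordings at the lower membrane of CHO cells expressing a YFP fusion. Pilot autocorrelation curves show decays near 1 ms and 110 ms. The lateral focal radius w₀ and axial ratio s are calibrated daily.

Predicted encounters depend on counting only surface receptors. A conventional blinking term at 1 ms could conceal receptor diffusing on internal membranes within the focus, inflating the density we pass to the simulation.

**Model.** We will fit G = B·[(1 − f)·g₂ + f·g₃]/N + G∞, where g₂ = (1 + τ/τslow)⁻¹, g₃ = (1 + τ/τfast)⁻¹/√(1 + τ/(s²τfast)), and B = 1 − T + T·exp(−τ/τT). The photophysical time τT will start at 5–10 µs and remain well below τfast.

**Validation.** Because the assignment rests on other receptors, batch fitting will wait until several cells have been recorded at normal and doubled pinhole diameters. A longer τfast will support diffusion, while an unchanged value will be treated as photophysics. We will also check that focusing into the cytoplasm raises f without altering either diffusion coefficient.

**Outputs.** Mobility will be w₀²/(4τslow). If diffusion is confirmed, density will use only the slow share, 1 − f, of the particle count. That share is a molecular fraction only for equally bright species, so we will run the simulation across a range of densities.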